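A blank patch on a brain's peptide map is easily read as a region without that peptide. But enzymes may have chopped it up before the tissue froze, and probably again as slices thawed. Heating the fresh brain disables them. The broader trouble is that a specimen can look arrested while its contents carry on changing.

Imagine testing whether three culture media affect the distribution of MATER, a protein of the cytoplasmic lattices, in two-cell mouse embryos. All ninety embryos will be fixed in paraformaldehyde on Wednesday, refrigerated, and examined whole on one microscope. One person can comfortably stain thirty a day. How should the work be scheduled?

A queue gives any unarrested process longer to act on later samples. Fixation, like freezing, may be an incomplete stop, though here the protein probably wanders instead of being cut. With one medium stained daily, the later media could seem to push MATER outward.

Just one night in buffer before staining, or in primary antibody, can create a false ring at the cell's edge. So stagger the cultures, and fix thirty fresh embryos each day, ten per medium. Stain immediately, allowing each antibody an hour at room temperature. Laboratories report differing results, so hold a few extras overnight before staining to see whether waiting raises edge brightness relative to the interior.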